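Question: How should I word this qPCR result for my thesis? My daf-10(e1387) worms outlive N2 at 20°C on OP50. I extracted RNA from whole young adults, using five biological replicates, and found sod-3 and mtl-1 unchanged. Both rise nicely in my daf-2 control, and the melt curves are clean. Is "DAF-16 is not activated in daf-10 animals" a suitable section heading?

Best answer: Not yet. Those reporters stay flat in daf-10 young adults even though the longevity largely requires daf-16. The DAF-16-like signal is mostly reduced expression of repressed targets. Add dod-24, dod-17, C32H11.4 and T24B8.5, and average their −ΔΔCt apart from the induced genes. A shared drop is consistent with activation. Some also depend on DAF-12, so keep them and test the cause by comparing daf-16 and daf-12 double mutants with their respective single nulls. Credit DAF-16 only if the drop shrinks without it, with a significant two-way ANOVA interaction on ΔCt.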